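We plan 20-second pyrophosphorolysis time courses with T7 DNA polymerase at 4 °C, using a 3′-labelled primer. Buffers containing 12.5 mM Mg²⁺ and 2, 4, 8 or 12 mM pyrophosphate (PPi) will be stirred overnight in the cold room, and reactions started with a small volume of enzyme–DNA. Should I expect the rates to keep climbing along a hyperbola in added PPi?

A short assay near a solubility boundary can sometimes escape it, because solids take time to form. When PPi and magnesium first meet at the start of a reaction, there are about 30 seconds before precipitation, and this enzyme's rate can keep rising up to 12 mM PPi.

That depends on the mixture being new. Yours will have stirred all night, so the delay will be long over when the enzyme arrives, however quickly you sample.

Ordinary solubility reasoning gives the right forecast. Expect a rise from 2 to 4 mM, but expect precipitate at 8 and 12 mM, removing both PPi and magnesium. Those rates should level off or fall. With these buffers, interpret only the points below roughly 5 mM, and don't read the plateau as enzyme saturation.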